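Dear student,

A hasty reader of colony counts might decide that yeast lacking a wall-cutting enzyme had barely multiplied in rich broth. In fact, daughters stay attached to their mothers, and a whole cluster founds just one colony. Growing them on a particular poor agar lets them separate, for reasons unknown.

Physiologists meet a similar trap at hyperexcitable fly synapses. Each spontaneous electrical event is taken for one vesicle's output, though it probably often reflects several. They find the true unit by lowering calcium until most stimuli fail and reading the smallest response peak.

In both, an undivided group passes for an individual. Now to your project.

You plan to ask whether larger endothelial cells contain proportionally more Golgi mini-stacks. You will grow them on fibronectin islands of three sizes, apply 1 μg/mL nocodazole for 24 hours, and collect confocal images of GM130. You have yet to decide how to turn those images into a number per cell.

Your fluorescent spot corresponds to the colony or electrical event, and your mini-stack to the yeast cell or vesicle. Counting spots could therefore miss stacks, and would distort the scaling if grouping varied with cell size.

About half these spots can be dimers, which cuts counts by a third and exaggerates per-stack content by half. Results elsewhere are mixed, so look for yourself. We have no proven separating treatment like the agar, so follow the physiologists and measure the unit. Use electron microscopy to confirm pairs and establish single-stack length, expecting roughly 0.6 μm. Divide each deconvolved spot length by it, round to at least one, and plot the summed stacks against cell area, giving the dimer fraction for each island size.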